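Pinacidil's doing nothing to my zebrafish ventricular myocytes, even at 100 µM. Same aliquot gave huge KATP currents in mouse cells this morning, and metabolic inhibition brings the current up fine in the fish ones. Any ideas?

This is most likely a real species difference. Zebrafish cardiac KATP channels are largely insensitive to pinacidil and minoxidil, despite otherwise resembling the mammalian channels. Your mouse cells show that the aliquot works, and metabolic inhibition suggests the fish channels are there, so I wouldn't push the concentration higher.

The other possibility worth a quick test is your recording conditions, since openers need MgATP and work less well against high ATP. Try a few cells with 0.1 to 0.3 mM MgATP in the pipette, adding pinacidil once a small, steady KATP current has developed. Finish with metabolic inhibition in the same cell. If pinacidil still does nothing, I'd accept the insensitivity and move on.

If you just need to activate the current, keep using metabolic inhibition, or dialyse with ATP-free solution. Confirm its identity with 10 µM glibenclamide, applied early because block weakens during prolonged metabolic inhibition. For cleaner evidence, pull inside-out patches into ATP-free solution and show reversible inhibition by 1 mM ATP, working quickly before rundown. Don't assume another opener will work in the fish without validating it first.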